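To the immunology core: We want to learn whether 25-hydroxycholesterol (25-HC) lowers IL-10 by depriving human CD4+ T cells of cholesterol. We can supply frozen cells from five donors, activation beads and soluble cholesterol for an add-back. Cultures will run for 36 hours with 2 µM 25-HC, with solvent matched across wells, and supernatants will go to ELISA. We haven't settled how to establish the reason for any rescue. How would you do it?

Reply: Solvent effects are the usual concern with sterols, but your matched wells cover that. What needs designing is a way to see whether your inhibitor still works once the supplement is present. Any add-back argument depends on that, because a supplement that releases the inhibition gives the same recovery as one that fills a shortage.

Your ELISA would look identical whether cholesterol fed the cells or cancelled the action of 25-HC. Taken alone, it would overstate the case for deprivation and lead you to dismiss upstream intermediates. The risk is real in your system: contrary to textbook feedback, soluble cholesterol given with 25-HC brings SREBP-2 target expression back up. Nobody knows why.

We would set up vehicle, 25-HC, cholesterol alone and the combination for every donor, and keep the pellets when collecting supernatants. We would run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7, calculate 2^(−ΔCt) against a reference gene, and divide by that donor's vehicle value.

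The combination is the deciding sample. Restored IL-10 with low transcripts would mean that cholesterol probably bypasses the block. If both recover, as we expect, our report will say that cholesterol counteracted 25-HC, without claiming a shortage. Please send enough cells for a separate test of whether the pathway is needed, using atorvastatin titrated around 5 µM, with and without 250 µM mevalonate.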